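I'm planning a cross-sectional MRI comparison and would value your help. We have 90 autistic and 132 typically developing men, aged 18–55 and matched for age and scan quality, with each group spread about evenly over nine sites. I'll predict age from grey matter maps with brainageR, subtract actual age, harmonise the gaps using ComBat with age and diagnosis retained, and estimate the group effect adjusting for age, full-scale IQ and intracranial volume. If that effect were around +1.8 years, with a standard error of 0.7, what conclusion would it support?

Let's start with what brainageR responds to: spatial patterns of segmented tissue volume that tracked age in its training set. Anything resembling those patterns moves the prediction, including lifelong anatomical differences, medication effects and head motion. Motion can make grey matter look thinner, but we've matched scan quality, so the remaining imbalance would need to be both sizeable and invisible to that assessment to supply 1.8 years. A small contribution is more plausible.

Now suppose there were no group difference at all. Could ComBat manufacture one because we told it to preserve diagnosis? That becomes a problem when diagnosis and site are entangled, so that uncertainty in the site corrections leaks into the group contrast and the later regression ignores it. Here we have roughly ten autistic and fifteen comparison men at every site. Scanner offsets, and errors in estimating them, fall on both groups almost equally. We'd expect an estimate near zero, with one as extreme as ours appearing only about 1% of the time. Fitting the unharmonised gaps with site as a covariate should give nearly the same answer.

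We also know that predicted ages shrink towards the training mean, but age matching and adjustment prevent that from creating a group difference.

So we'd have evidence that autistic men like these have modestly older-looking grey matter at comparable age, IQ and intracranial volume: about 1.8 years on this model's scale, with a 95% interval of roughly 0.4 to 3.2 and p near 0.01. That is an average association, and showing faster ageing would require following people over time.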